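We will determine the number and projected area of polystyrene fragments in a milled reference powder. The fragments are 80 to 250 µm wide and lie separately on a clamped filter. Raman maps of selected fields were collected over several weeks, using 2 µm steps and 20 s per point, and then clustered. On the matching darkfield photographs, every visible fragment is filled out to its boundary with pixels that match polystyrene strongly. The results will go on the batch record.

We will count and size the fragments directly from the clustered maps. Such maps tend to read low when short exposures leave faint spectra unassigned, trimming edges and erasing whole particles. In that case, it is better to measure outlines optically and identify each particle with a longer central spectrum. Here, each closely spaced point already has a long exposure, and the assignments reach the boundary of every visible fragment. The cause of the loss is absent.

Each connected polystyrene region will count as one particle. Its area will be its pixel count multiplied by 4 µm², and its equivalent circular diameter will be 2√(area/π). We will report the number, summed area and size distribution, together with the filter area examined and the acquisition settings. No correction or further spectra are needed.

Mapping performance is not uniform across laboratories, so the overlays will accompany the batch record, where readers can check the agreement themselves. We will repeat that check if later batches are scanned with shorter exposures or coarser steps.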